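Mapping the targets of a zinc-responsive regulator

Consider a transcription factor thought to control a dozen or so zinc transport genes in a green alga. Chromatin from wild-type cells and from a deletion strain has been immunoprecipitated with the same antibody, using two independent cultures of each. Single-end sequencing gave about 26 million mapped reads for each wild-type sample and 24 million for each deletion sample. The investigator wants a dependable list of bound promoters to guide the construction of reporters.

Begin by comparing library sizes, because they decide whether the standard analysis needs changing. When a factor has few sites and its ChIP library is roughly ten or more times deeper than the control, MACS2 can miss real peaks despite its internal scaling. The remedy in that case is to call several random ChIP subsets near the control's depth, then check completeness with relaxed calls filtered by irreproducible discovery rate (IDR).

Here the ratio is 26 to 24, or about 1.1. The libraries already match, and discarding reads could cost sensitivity. Analyze them whole, as follows.

1. Estimate the fragment length, L, of each wild-type library by strand cross-correlation.

2. Call each wild-type sample against its deletion control with `macs2 callpeak -t wt1.bam -c del1.bam -f BAM -g G -q 0.05 --nomodel --extsize L -n rep1`. Replace G with the alga's effective genome size and L with your estimate.

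3. Compare the two cultures. For a formal measure of agreement, repeat the calls with `-p 0.001` in place of the q-value cutoff and run IDR on the two ranked lists. A threshold of 0.01 gives a stringent set.

4. View the wild-type and deletion tracks at every retained peak. A convincing site is enriched in both wild-type cultures and in neither control. Look at the other zinc transport genes too, and list any weak, uncalled sites separately.

5. Interpret quality scores in light of the biology. A dozen sites hold very little of a library, so a fraction of reads in peaks below 1% or a normalized strand coefficient below 1.05 does not by itself indicate failure. Relative strand correlation is more informative.

Promoters that reproduce across cultures and lose their signal in the deletion strain are the ones to take forward into reporters.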